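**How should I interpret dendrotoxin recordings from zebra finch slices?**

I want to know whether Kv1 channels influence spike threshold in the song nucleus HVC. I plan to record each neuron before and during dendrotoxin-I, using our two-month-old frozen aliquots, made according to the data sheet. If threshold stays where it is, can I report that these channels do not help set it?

Back up any such null with a positive control or a fresh-toxin repeat first. In mouse cerebellar slices, correctly prepared frozen dendrotoxin appears to become less effective over weeks. Deep nuclear threshold shifts there average only about 1.5 to 4 mV, so weakened responses can look absent. Finch neurons may respond differently, but you are storing the same reagent.

Compare averaged spikes within cells, holding the interspike voltage equal with steady current. Since you haven't started, dissolve a new vial and, as a rule of thumb, finish within four weeks.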